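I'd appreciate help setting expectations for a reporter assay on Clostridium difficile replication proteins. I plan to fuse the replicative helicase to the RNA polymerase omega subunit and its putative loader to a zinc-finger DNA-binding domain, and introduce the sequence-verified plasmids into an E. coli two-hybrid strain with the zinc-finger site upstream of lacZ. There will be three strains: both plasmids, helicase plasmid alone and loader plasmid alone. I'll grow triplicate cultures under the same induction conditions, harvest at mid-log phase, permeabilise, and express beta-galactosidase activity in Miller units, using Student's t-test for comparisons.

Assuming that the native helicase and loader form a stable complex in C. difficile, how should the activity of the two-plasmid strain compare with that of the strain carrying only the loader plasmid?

The loader fusion should occupy the zinc-finger site upstream of lacZ, while the helicase fusion associates with RNA polymerase through omega. Binding between the partners then holds polymerase near the weak promoter and increases transcription. With the loader alone, that contact is missing and expression should remain near basal.

A misleading positive with clean controls would require something that happens only when both fusions are present. The loader might bind omega, the helicase might bind the zinc finger, or an E. coli protein might bridge them. Single-plasmid strains cannot fully exclude these possibilities. However, the contact would have to be strong and specific enough to recruit polymerase, and these fusion domains are used because they seldom make such contacts. Nothing here suggests otherwise, and direct binding is much the simpler explanation for partners assumed to form a stable complex. Simple self-activation by either fusion would be visible in the controls.

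A misleading negative could arise if a sequence-correct fusion folded poorly, masked the binding surface or disturbed host replication. The helicase is expected to form a hexamer, and loader binding may depend on ATP. However, E. coli supplies ATP and a suitable bacterial cytoplasm, and oligomerisation can aid recruitment by providing several contacts. These effects could alter the size of the signal, but there is no particular reason to expect them to abolish it. Toxicity severe enough to distort Miller units should also show up as poor growth.

The two-plasmid strain should therefore have clearly higher beta-galactosidase activity than the loader-only strain, probably with a significant t-test, while the helicase-only strain should also stay near background. A rise of a few-fold is a reasonable rough expectation, although its size cannot be predicted from complex stability or read as a binding affinity.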